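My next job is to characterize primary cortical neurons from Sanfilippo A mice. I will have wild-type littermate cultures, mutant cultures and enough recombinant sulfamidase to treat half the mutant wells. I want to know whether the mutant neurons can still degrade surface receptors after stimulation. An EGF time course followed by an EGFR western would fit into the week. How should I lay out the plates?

I need wells for a second receptor. In flat cultures of human iPSC-derived MPS VII neurons homozygous for L176F, EGFR disappears normally while ligand-induced loss of the coxsackievirus and adenovirus receptor (CAR) fails. Enzyme replacement repairs that failure, and EGFR registers none of it. My species and disease differ, so this is a risk to check in my cells.

I'll split wild-type, mutant and treated neurons among EGF, canine adenovirus type 2 fiber knob for CAR, and no ligand. My pilot will use 200 ng/mL for 15 minutes at 4°C, followed by fresh medium at 37°C. I'll blot EGFR at 0, 0.5, 4 and 24 hours and CAR at 0, 0.5 and 2 hours, moving those times if wild-type loss is unclear. Progenitors would be a poor shortcut, since that patient's progenitors lose both proteins normally.

Should CAR alone linger, I'll describe selective failure of ligand-induced loss and see whether sulfamidase corrects it. Should both drop, my conclusion will name just those two. I'm ordering the knob and a CAR antibody before plating.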